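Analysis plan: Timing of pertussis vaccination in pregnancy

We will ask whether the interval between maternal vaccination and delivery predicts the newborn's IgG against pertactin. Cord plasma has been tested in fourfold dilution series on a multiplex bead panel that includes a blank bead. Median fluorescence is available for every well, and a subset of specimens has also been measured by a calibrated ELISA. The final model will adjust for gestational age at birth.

The antibody variable will be fixed before vaccination dates are linked. We will first plot all dilution curves together in their original fluorescence units. Specimens can flatten at vastly different heights, so a flat stretch need not mean that the assay has reached its limit. A curve one hundredth as tall as another can have an identical EC50, and using that value could blur a real effect of timing.

If heights vary widely, the outcome will be the area under the blank-subtracted curve, integrated across identical log dilutions for all infants. We will neither normalize curves to their maxima nor impose a common upper asymptote. The secondary outcome will be log(pertactin signal / blank signal) at 1/100. EC50 will be eligible only if the curves share a plateau and differ mainly in horizontal position.

Since support for this choice comes from a single assay format, each candidate will be checked against the ELISA with Spearman correlation and a scatterplot. Effects will be described as semiquantitative differences, without conversion to fold changes in concentration.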